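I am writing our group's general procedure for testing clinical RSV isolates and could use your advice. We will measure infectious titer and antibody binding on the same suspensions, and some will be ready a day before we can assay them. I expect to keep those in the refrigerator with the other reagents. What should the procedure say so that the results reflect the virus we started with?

Many clinical RSV isolates lose infectivity in the cold. In the sensitive isolate RSV/Sendai/851/13, a day in suspension at 4 °C removes essentially all infectivity and more than half of the prefusion F signal. Total F is unchanged, so an antibody recognizing both conformations misses the loss. At 20 °C, infectivity largely survives and prefusion signal declines less.

Make prompt testing your default. Isolates differ, and some are stable, so any other isolate that must wait needs a comparison. Hold aliquots in your buffer at 4 °C and 20 °C for the intended time, then assay them beside untreated virus. Include dot blots with AM22 for prefusion F and palivizumab for total F, normalizing AM22/(AM22 + palivizumab) to the untreated value. Titrate as well, since prefusion signal can outlast infectivity. Allow refrigeration where readings remain near baseline, and shorten the wait where both temperatures cause losses.

Write the rule as follows: "Assay clinical isolates on the day of preparation. Hold any cold-sensitive suspension that must wait a day at 20 °C."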